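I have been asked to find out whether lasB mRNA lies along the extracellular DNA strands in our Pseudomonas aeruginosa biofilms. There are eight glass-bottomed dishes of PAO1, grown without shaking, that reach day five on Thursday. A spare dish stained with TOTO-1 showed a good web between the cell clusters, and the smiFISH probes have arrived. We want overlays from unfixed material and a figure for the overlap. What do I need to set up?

I must partly digest the strands before hybridising. The DNA shields its bound RNA from probes, so an untouched web could look empty despite carrying lasB. I'll give parallel dishes 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, in buffer containing magnesium and calcium, for 30 minutes at 37°C, then rinse and probe. Too much enzyme destroys the web, so I'll choose the lowest dose showing clear signal on continuous strands, probably 0.05–0.1 mg/mL. My negative controls need that same digestion, since undigested ones would be blank regardless.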